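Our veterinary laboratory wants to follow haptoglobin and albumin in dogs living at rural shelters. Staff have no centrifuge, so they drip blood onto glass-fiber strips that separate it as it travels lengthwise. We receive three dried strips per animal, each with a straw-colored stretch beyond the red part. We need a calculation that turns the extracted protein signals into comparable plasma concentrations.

Cut away the first 5 mm past the red cells, and extract one full-width piece running from 5 to 20 mm.

The reason follows from averaging. An extract reports the mean yield of all the membrane it came from. Call the yield per area farther along y. The band touching the cells can approach 2y, however clean it looks. Sampled alone, it nearly doubles the estimate. Pooled with three equal sections, it gives up to about (2y + 3y)/4 = 1.25y. Excluding it leaves only a mild downward slope, which a long, fixed window averages reproducibly.

Concentration is then recovered amount / (area × k), where k is volume per area, calibrated against matched liquid dog plasma.

Any remaining factor shared by a strip's proteins also scales its total protein. When replicates show such shifts, multiply by (mean total protein across strips / this strip's total protein). Keep uncorrected results, since dogs really differ in total protein.

This window comes from limited human evidence. First confirm it by measuring successive 5 mm sections, unnormalized, on triplicate strips from at least two dogs.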